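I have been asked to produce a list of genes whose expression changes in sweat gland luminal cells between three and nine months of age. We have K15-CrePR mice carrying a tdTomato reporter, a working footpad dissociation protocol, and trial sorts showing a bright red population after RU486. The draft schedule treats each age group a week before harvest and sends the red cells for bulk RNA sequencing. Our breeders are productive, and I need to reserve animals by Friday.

My gene list will describe whatever ends up in the tube, so I first need to know which cells turn red. K15 activity appears to broaden as the glands mature, and adult induction marks myoepithelial cells as well as luminal ones. Basal cells can approach half of the adult K15-active population, although their share after Cre labeling may differ. A shift in that mixture between ages would look like regulation of contractile genes. Even a two-day pulse reaches both layers.

I will therefore label both groups as pups and vary only how long I wait.

1. I will pilot a pup dose of RU486, given daily on postnatal days 5 through 9. Separately housed litters will get vehicle.
2. On day 22, I will stain baseline paws for K8 and smooth muscle actin and collect confocal stacks.
3. For each mouse, I will divide red myoepithelial cells by all red coil cells. I need a value near zero, with luminal labeling well above vehicle. Failing that, I will lower the dose on the same days or validate another luminal driver.
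4. Littermates will age to three or nine months with no more drug, alongside vehicle controls that reveal accumulated leak.
5. Before each sort, I will section some pads and compare coil, duct and epidermis separately with baseline. Red myoepithelial cells would compromise the sort whatever their origin, but would suggest a fate change only beyond what initial labeling and leak explain.
6. Once the label proves to be still luminal, I will sort and sequence.

Labs have had mixed results with this window, and dose or reporter may account for some of the apparent age effect. I will check by adding adult-induced tdTomato mice to the pilot, expecting both layers to label. Friday's request will be for newborn litters and nine months of cage space.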